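Nine residues of tag lengthen a twenty-residue peptide by nearly half. I've been reading that such a peptide, left by a premature stop, can apparently work until tagged, possibly because the addition disrupts folding or binding. The mutation then looks worse than it is.

Parkin shows the reverse. An inactive mutant of this enzyme barely collects on damaged mitochondria, but a tag that pairs up restores collection, probably by bringing molecules in together. Both times, the verdict on a mutation depends on its accompanying label.

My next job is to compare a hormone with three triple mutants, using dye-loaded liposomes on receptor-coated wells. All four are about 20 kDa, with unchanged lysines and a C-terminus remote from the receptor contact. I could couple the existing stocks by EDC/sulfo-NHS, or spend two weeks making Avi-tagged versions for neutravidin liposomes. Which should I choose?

I too would be stacking an attachment on a mutation, and their effects may not be separable. The liposome takes the label's place, and I mainly fear the peptide's fate, with an active mutant written off. I can't omit this label, but I can control where it joins.

Unchanged lysines won't do that for me. After EDC coupling, a triple mutant can give nothing despite binding its receptor, probably because it couples less or in the wrong orientation.

I'll take the two weeks, tag all four C-termini, biotinylate with BirA, remove free biotin and check labelling by gel shift. After titrating onto one liposome batch, I'll compare equal molar loadings no higher than the signal maximum.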